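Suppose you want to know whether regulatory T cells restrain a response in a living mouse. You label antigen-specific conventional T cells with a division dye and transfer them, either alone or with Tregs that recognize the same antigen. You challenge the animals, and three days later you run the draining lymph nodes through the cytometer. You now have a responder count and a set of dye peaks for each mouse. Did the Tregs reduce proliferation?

You cannot tell yet, because a lymph node has an exit. In your controls, responders divide and leave. Antigen-specific Tregs appear to hold divided cells back, so a suppressed node can look both fuller and more divided. No proliferation index repairs that, since departed cells never enter the calculation.

So harvest both groups on consecutive days, starting with days 3, 4 and 5, using at least three to five mice per group each day. Take the draining node, spleen, a distant node and the tissue bearing the antigen. Get absolute responder counts, with Tregs gated out, and lay the dye profiles beside them.

Now read across the sites. Extra divided cells in the node, with a shortage in spleen and tissue, suggest retention. Less dilution and lower counts across sites, with Annexin V staining unchanged, support reduced proliferation.

I should warn you that retention is an inference from narrow evidence, and your timing may differ. You can check by blocking exit with FTY720 in both groups. A division deficit that survives is hard to blame on traffic.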